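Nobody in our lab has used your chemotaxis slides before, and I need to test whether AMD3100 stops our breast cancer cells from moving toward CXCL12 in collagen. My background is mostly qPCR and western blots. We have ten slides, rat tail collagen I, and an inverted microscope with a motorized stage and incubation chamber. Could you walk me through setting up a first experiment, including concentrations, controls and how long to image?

Assuming three chambers per slide, start with one slide comparing no CXCL12, a gradient, and CXCL12 on both sides. Once the gradient works, compare no CXCL12, gradient plus vehicle, and gradient plus AMD3100 on three separate days.

Starve cells overnight in 0.5% serum. On ice, neutralize collagen and mix to 1.5 mg/mL with 2 to 3 million cells/mL. Load following the slide instructions and gel for 30 to 45 minutes, humidified, at 37 °C. Fill reservoirs with low-serum medium, equilibrated overnight to prevent bubbles, with 100 ng/mL CXCL12 on one side. For inhibition, pretreat with 10 µM AMD3100 for 30 minutes and include it in gel and both reservoirs.

Image at 10x every ten minutes for 24 hours with CO2. Track 40 cells per chamber in Fiji and compare forward migration indices. If nothing responds, check surface CXCR4 and try a 10% serum gradient.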